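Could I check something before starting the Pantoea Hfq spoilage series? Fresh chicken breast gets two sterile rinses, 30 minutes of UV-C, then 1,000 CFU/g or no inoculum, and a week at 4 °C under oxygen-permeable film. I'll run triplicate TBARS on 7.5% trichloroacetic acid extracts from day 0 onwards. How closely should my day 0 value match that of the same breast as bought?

It should match closely, probably within the scatter of your triplicates. The step I'd pause over is the UV-C, since it can start lipid oxidation. But it is absorbed in a thin surface layer, well under a millimetre deep, and your extract averages over the whole piece. Breast is also lean, at roughly 1–3% fat, with little haem pigment to drive oxidation, and sampling straight away leaves little time for peroxides to break down into the malondialdehyde you measure. So I'd expect both values to be typical of fresh chicken, roughly a few tenths of a milligram per kilogram. Your inoculated and uninoculated portions share the treatment, so use day 0 as your baseline.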